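A second test adds little when it leans on the same fragile step as the first. Cell biologists track broken DNA by staining two damage markers, 53BP1 and γH2AX. In certain mutants both fade although breaks persist, possibly because their common signalling pathway falters. Exposing this takes a different measurement, of the DNA itself.

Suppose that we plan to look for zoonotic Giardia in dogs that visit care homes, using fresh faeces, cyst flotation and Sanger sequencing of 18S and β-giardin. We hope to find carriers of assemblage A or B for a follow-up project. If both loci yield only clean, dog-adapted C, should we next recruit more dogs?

That would extend a search whose two detectors may fail together, and repetition cannot remove a shared bias. The loci are our two stains, and an unseen co-infection is the lingering break. Both assays often miss B, probably through preferential amplification, so the carriers we want may already be enrolled. Unlike the microscopist, we may need only different primers.

Concordant C leaves these dogs' zoonotic status undetermined. Return to their extracts and sequence glutamate dehydrogenase, which can uncover B despite amplifying poorly. Where it fails, try assemblage-specific PCR checked on known mixtures. Count a reliable A or B from any locus, and exclude a dog from follow-up only after assays able to reveal both have worked.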